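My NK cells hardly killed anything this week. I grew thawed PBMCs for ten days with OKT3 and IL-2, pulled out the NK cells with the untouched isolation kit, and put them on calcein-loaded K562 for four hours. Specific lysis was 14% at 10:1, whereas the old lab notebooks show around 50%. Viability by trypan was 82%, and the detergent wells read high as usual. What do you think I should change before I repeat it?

I'd change the expansion first. OKT3 mainly expands T cells, so your isolated cells may not be mostly NK.

1. Stain the product for CD3 and CD56. If NK purity is below 90%, add a CD3 depletion. Better still, isolate first and grow in 10 ng/ml IL-15.
2. If purity is good, the cells may be run down, as 82% viability hints. Feed every two to three days and rest them overnight in IL-15 after isolation.
3. Check spontaneous release, since leaky targets obscure killing. If it exceeds about 30% of maximum, use fresh, log-phase K562 and wash thoroughly.

Repeat at 20:1, 10:1 and 5:1 alongside same-donor NK cells isolated directly and activated overnight. If both fail, try another donor and K562 vial. Check whether the notebooks' 50% came from this same protocol.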